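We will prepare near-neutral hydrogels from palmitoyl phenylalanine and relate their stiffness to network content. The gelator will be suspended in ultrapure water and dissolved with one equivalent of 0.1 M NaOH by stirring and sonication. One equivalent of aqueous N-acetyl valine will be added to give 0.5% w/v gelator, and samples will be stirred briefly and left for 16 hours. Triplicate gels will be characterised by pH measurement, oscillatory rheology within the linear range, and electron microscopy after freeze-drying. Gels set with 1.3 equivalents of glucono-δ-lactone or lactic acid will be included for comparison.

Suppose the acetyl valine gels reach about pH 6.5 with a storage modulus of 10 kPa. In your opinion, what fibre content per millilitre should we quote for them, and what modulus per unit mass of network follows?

Palmitoyl phenylalanine has a molar mass of about 404 g/mol, so 0.5% w/v is 5 mg/mL, or 12.4 mM. One equivalent of N-acetyl valine adds about 2.0 mg/mL. The question is how much of each ends up in the fibres.

The first concern is that pH 6.5 might leave much of the gelator as a soluble carboxylate. A proton balance sizes this up. Acetyl valine has a pKa of roughly 3.7, so at pH 6.5 more than 99% of the dissolved acid has given up its proton. Free protons account for less than a micromolar, and the gelator is the only substantial acceptor, so nearly all 12.4 mM must have been protonated. This is reasonable at near-neutral pH because assembly of long-chain acids raises their apparent pKa by several units. A dosing error of a few percent would leave only a few percent ionised. The neutral gelator is very poorly soluble, whereas roughly 1 mM would have to remain dissolved to change the answer by even 8%.

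The second concern is that acetyl valine might join the fibres, raising their content towards 7 mg/mL. However, it is small, water-soluble and almost entirely anionic at this pH, with little driving force for incorporation. It should remain in the pore water as about 2.2 mg/mL of sodium salt. That salt will survive freeze-drying, so the mass of an unwashed dried gel would overstate the network, and deposits may appear in the micrographs.

The appropriate figure is therefore about 5 mg of fibre per millilitre, quoted as a nominal content assuming essentially complete assembly. A storage modulus of 10 kPa then gives about 2 kPa per mg/mL of network, equivalent to 2 × 10³ Pa·m³/kg. This ratio applies at the stated concentration, since gel stiffness generally does not scale linearly with fibre content.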